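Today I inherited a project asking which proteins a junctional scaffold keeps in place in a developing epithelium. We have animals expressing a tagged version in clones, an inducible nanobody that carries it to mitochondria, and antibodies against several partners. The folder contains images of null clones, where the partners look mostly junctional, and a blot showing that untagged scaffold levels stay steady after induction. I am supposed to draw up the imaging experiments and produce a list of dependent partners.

It's tempting to predict that untagged protein will rescue and that nothing can exceed the null phenotype. But null tissue may have adapted, while sudden extraction could break existing complexes or carry untagged molecules away. Neither explanation is proven, but I should allow for a brief disruption that extends beyond the clone. When and where I look matter most.

First, I'll find the shortest tolerated induction that clears the junctions, fix as it ends, and sample hourly. A partner can be back within an hour. I'll score asymmetry separately, because returning to the membrane doesn't mean regaining polarity. Controls will be uninduced tissue, the inducing treatment alone, and nanobody without target.

Second, I'll measure cytoplasmic signal in a same-sized, membrane-free circle, stepping outward one cell at a time on each side of the clone. I'll average per animal and put my reference where the profile settles. Release can spread in just one direction, so pooling sides or normalizing to immediate neighbors could conceal it.

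Third, I'll trap the tagged protein with zero, one and two untagged gene copies. I'll also stain for the untagged pool, since that steady band says nothing about its location.

Fourth, I'll photobleach fluorescent versions of several partners and calculate stable amount as prebleach intensity × (1 − normalized recovery plateau). One partner may loosen immediately while another still seems normal.

Fifth, I'll repeat the removal with an inducible protease, working out its recovery timing afresh. Total partner levels, E-cadherin and the cytoskeleton must stay unchanged before I rule out degradation or general damage.

The evidence for dominance is limited to Dishevelled in the fly wing with one endogenous copy. Two copies might buffer better, and a protein acting outside multivalent assemblies may be rescued normally. My dosage series should show which applies here.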